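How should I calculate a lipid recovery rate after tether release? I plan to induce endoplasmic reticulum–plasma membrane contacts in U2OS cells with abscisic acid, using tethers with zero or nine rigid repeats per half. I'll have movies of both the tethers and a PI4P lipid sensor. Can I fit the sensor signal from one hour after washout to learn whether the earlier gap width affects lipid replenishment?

Your fit would mix replenishment with ongoing tethering. In U2OS cells, spacerless contacts are only about halfway through recovery after an hour. Longer rigid spacers produce faster-forming, larger contacts that dissolve later still and leave more at the movie's end.

First fit contact area to an exponential with a free plateau, comparing half-times and remaining fractions at matched prestimulation membrane fluorescence. If they differ, set separate windows, each starting once contacts reach baseline. Compare lipid rates only in cells that get there, and use the spacerless tether wherever release matters most.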